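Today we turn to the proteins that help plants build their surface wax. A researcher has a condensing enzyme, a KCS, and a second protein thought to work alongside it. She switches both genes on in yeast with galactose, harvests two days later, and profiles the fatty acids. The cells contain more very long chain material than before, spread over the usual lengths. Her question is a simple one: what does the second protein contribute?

Most of you will answer "quantity", and under those conditions you are right. But the longest chain you see depends on how the yeast was made to express the genes. With maize proteins, an induced culture can fall two carbons short of what the very same pair can make.

So here is what she should do. She takes a KCS close to CER6 and places it and its partner behind the always-on GPD promoter, on high-copy plasmids. She transforms a wild-type diploid and gives it three days at 30°C in selective glucose medium. Treat that promoter, sugar and duration as a package, because their separate effects are unresolved.

Beside the pair she grows empty vector and each gene singly. Having verified with standards that faint long-chain peaks would show, she asks whether the pair alone makes something longer, and then asks again in a different diploid.

Galactose can work, as it does for Arabidopsis pairs. When it yields no new length, though, the question stays open until she has tried other regimes and hosts.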